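"The coating must be bad" is the hasty verdict when brain organoid slices won't attach to glass. But mature slices that have floated for days can fail on a coating that suits fresh ones, possibly because their cut faces heal. In general, uniform test conditions don't undo differences in how living samples were kept.

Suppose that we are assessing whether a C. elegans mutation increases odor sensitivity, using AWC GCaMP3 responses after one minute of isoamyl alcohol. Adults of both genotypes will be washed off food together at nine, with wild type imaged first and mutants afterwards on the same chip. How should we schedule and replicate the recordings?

The queue gives the groups different histories, which can masquerade as a difference in the thing being tested.

| Part | Slices | Worms |
|---|---|---|
| Prior condition | Time afloat | Time off food |
| Readout | Attachment | Calcium rise |
| Wrongly blamed | Coating | Genotype |
| Effect of waiting | Can harm | Can enable |

The last row cannot be inferred by analogy. Wild-type adults just off food can give a flat average after odor removal, making later mutants look hypersensitive. This unexplained effect isn't seen consistently across laboratories, so test it.

Pilot separate animals at 0, 15, 30, 60 and 120 minutes, against buffer-only switches. Stagger transfers so that each starved worm reaches stimulation at the shortest reliable interval. Alternate genotypes, and record at least ten of each both fed and starved, since a mutant may simply have lost feeding-state control.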